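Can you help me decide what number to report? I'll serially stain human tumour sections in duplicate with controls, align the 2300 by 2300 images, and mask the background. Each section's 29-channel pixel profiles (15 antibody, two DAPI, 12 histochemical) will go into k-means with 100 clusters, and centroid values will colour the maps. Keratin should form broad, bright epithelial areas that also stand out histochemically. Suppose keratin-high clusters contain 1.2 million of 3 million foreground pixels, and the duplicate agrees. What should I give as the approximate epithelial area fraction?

Let's begin with what we're counting. Every pixel covers the same area, so the fraction of foreground pixels assigned to epithelium is an area fraction. Each image has about 5.3 million pixels, but our denominator is the 3 million that contain tissue.

Could reducing 29 channels to 100 centroids spoil that count? It does discard variation within clusters, which can hide rare cells or faint gradients. However, k-means preferentially captures large differences affecting many pixels, and broad, bright keratin areas with distinct histochemistry are just that. We should get many epithelial clusters, with ambiguity mostly at their edges. To move the answer by five percentage points, we would need a net 150,000 pixels misassigned in one direction, an eighth of the keratin-high total. That is unlikely with such clear separation.

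We might also wonder about those edges and about nuclei. Slight misalignment affects only a thin rim around broad regions and tends to move pixels both ways. Epithelial nuclei lack keratin, so at high resolution some may fall into separate clusters and make our count somewhat low. An overlay on the original keratin image will show whether there are nuclear holes worth filling, but we have no sign here that they change the approximate figure.

So we divide 1.2 million by 3 million and report about 40% of the analysed tissue area as keratin-positive epithelium, with agreement in the duplicate. We should label it as an area fraction, since it doesn't give the percentage of cells.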